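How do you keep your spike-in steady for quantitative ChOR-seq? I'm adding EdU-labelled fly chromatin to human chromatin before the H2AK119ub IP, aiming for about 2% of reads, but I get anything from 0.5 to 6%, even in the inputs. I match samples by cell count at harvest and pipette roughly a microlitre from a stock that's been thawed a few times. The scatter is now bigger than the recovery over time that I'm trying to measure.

Use a larger volume from single-use aliquots, and match it to measured chromatin rather than cell count. Since the inputs scatter too, the problem starts before the IP. I'd tackle the causes in this order:

- One microlitre of chromatin is hard to deliver reproducibly, especially once thawing has made it aggregate. Prepare one large batch of labelled fly chromatin, shear it, spin out debris and store aliquots at minus 80 °C. Dilute a fresh one in IP buffer and add 10 to 20 µl per sample.
- Harvest counts miss losses during lysis and sonication. Decrosslink a little of each cleared human chromatin, measure the DNA by Qubit and use equal amounts. Add the spike and mix before taking inputs.
- If your inputs are streptavidin-purified, their fly fraction also depends on how much human DNA carries EdU. Keep cell density and pulse timing constant, and check labelling by flow. Heavily labelled fly DNA is strongly enriched at capture, so titrate the spike in a pilot to reach 2% of reads.

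To tell these apart, split one human chromatin preparation into six, spike three the old way and three the new way, and measure the fly to human ratio by qPCR. If only the new set is tight, it was the stock or pipetting. If both are tight, suspect chromatin recovery between samples. Scatter that appears only after capture points to labelling or the click and pulldown.

Your existing data may still be usable. Divide the human to fly ratio in each ChOR sample by that in its matched EdU-purified input, using unique, deduplicated reads mapped to a combined genome. This cancels mixing differences, provided both came from the same spiked tube. Total inputs correct for mixing too, but not labelling. Sequence the 0.5% samples deeper if fly counts are limiting, and if corrected replicates still disagree, repeat with each full time course processed together, ideally in triplicate.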